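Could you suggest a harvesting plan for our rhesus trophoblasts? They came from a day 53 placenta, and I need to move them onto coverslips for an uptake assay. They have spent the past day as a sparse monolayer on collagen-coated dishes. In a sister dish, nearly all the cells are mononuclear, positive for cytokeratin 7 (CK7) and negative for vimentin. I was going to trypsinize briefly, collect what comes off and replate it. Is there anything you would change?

Your plan is fine, and the first harvest is the one to keep.

Early trypsin collections can be a poor choice when the starting material is minced early-gestation villi. That tissue can shed debris and cells positive for both CK7 and vimentin first, and give up most of its useful trophoblasts only in later rounds. Your cells, however, are already isolated and lie in a single exposed layer. Trypsin reaches them all at once, and there is no tissue left to release a better population. Hours of digestion would only injure them.

1. Coat the coverslips with collagen, and warm the medium and your usual trypsin-EDTA to 37 °C.
2. Remove the medium and rinse with calcium- and magnesium-free buffered saline, since leftover serum inhibits trypsin.
3. Add just enough enzyme to cover the cells and return the dishes to 37 °C.
4. Look under the microscope every couple of minutes. When most cells have rounded up, tap the dish to free them.
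5. Add several volumes of medium containing 10% serum, rinse the surface gently and collect everything in one tube.
6. Inspect the dish. If many cells remain, rinse it with saline, repeat the brief treatment and combine the two harvests.
7. Pellet gently, resuspend in fresh medium and count the live cells with trypan blue.
8. Seed at the density your assay needs, including one spare coverslip.

The next day, stain the spare for CK7, vimentin and nuclei to confirm that the culture is still mostly CK7-positive and vimentin-negative. Make the transfer soon, because primary trophoblasts tend to fuse in culture and become harder to replate.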